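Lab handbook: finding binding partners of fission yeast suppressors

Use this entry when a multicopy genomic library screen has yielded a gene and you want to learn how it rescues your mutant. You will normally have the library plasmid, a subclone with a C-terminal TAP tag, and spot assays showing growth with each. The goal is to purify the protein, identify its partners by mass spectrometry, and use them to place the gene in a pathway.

Establish which form of the protein rescues before booking the instrument. A library junction inside a gene adds vector-encoded residues, and TAP can mimic that altered end. You could then build a pathway around an activity that the normal protein lacks. Steps 2 and 3 matter most.

1. Sequence the two points where insert meets vector, and confirm the gene's own start and stop. Follow any open frame into the backbone until it terminates, logging lost and acquired residues. An almost intact gene still counts as a mutant.

2. Amplify the entire gene from wild-type DNA, including its promoter and 3′ UTR, and clone it untagged into the library vector. This tests extra normal protein, which blots, empty vector and nonsense controls cannot do. A gene wholly inside the insert has no junction fusion, but its TAP version still needs this comparison.

3. Spot the untagged, TAP, library and empty-vector strains together, because rescue can shift with the medium. If the untagged gene performs comparably, proceed to purification with dosage suppression supported.

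4. Otherwise, recreate the library allele exactly and attach an unrelated tail to the complete protein. Give both the same promoter and 3′ UTR so that only coding differences remain.

5. Read the pattern to choose your bait. Two rescues indicate that the end must change but that different tails will do. Rescue by the library allele alone calls for separating truncation from extension. Failure of the recreated allele sends you back to the remaining insert and its absent regulatory sequences.

6. For an enzyme, make known inactivating substitutions in a suppressing construct and the starting plasmid. If rescue disappears while protein levels hold, your model must include catalysis.

7. Label the bait and its partner list with the exact allele, so that nobody mistakes them for wild type. This effect is only sparsely documented, and it could reflect stability, regulation or binding, so do not assume that a new partner explains it.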